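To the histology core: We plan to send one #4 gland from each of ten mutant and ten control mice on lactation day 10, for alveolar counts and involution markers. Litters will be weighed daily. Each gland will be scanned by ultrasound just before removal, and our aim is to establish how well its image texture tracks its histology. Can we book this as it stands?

Reply: Yes. A request for one gland from nursing mutants makes us check the aim, because a sample can mislead when its result is extended to parts that behave independently. Thoracic #3 glands can involute while #4 markers remain normal, so #4 alone cannot exclude involution as a cause of underweight pups.

You are making no such extension. The scan and the section describe the same piece of tissue, and their agreement doesn't depend on what another gland is doing. Send the #4 glands as planned, each labelled to match its scan, and we'll run the usual panel.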